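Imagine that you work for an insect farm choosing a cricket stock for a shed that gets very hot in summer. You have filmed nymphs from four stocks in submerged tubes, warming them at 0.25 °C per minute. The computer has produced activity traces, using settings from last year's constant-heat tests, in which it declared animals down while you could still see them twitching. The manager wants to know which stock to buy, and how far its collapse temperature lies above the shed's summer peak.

Most of you would take the temperature at the last detected movement, subtract the shed's peak, and call the answer cautious. After all, this software scores early.

But it scored early in a different assay. A noise threshold makes two mistakes. It hides faint twitches, and it lets through some bubbles, debris and flicker. Just one false detection after coma overrides every twitch you missed. During a long recording in warming water, that second mistake probably wins, so your supposedly cautious limit is more likely too high. Multiply the ramp rate by the delay. Twelve minutes gives the manager three degrees that the crickets don't have.

Now, the evidence is thin, it comes from flies, and the cause is inferred. I can't give you a number to subtract. You must find the direction for each kind of assay, and here is how.

First, put dead nymphs through the entire ramp, see whether their signal grows with temperature, and set your threshold from that. Second, add up activity in bins of about fifteen seconds, subtract the threshold, and turn negatives into zeros. Third, plot activity against measured temperature. You should see a peak and then a collapse. If an endpoint sits far beyond it, watch the video. If many tubes finish together, check for a shared disturbance or the recording ending.

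Fourth, and this matters most, score some animals from every stock yourself. Take automated minus manual, and test both whether the methods differ and whether that difference depends on stock. Fifth, record the last crossing of the tube's midline, with you and the computer following the same body point, and report how many never cross. Sixth, compare total distance travelled. Both measures can reveal differences that last movement hides.

Your ranking of stocks may well survive. But don't quote a margin in degrees until you have validated the endpoints.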